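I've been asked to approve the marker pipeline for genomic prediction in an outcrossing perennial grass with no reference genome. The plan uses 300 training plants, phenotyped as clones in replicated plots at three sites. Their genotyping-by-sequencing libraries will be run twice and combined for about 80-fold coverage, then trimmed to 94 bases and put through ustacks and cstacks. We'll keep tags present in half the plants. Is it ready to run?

Weak phenotypes would be my first worry in a prediction project, but replication across three sites covers that.

I'm less comfortable with a presence filter placed directly after an automated merge. Such a filter trusts that an item recorded in few samples really is rare. If the merge fails to connect its occurrences, a common item gets thrown out with the rubbish, and the run finishes normally. Nor can I assume that more reads protect us. They bring more errors, which might make a sound locus look repetitive, although that hasn't been demonstrated.

In this plan, cstacks supplies the presence counts, and it can lose most shared tags, particularly deeply sequenced ones. Our second sequencing run could actually cost us markers. We might then get weak predictions and blame the trait or the training population.

I'll change the merge before approving it. I'll extract every plant's consensus sequences, give each a unique name including the plant's identifier, and write one FASTQ file with constant high qualities. That goes through ustacks with `-m 1`, as each record already represents a locus, and `-M 2 -N 4` for this variable material. I'll keep clusters with at least 150 distinct plants. The evidence is thin and our version may behave better, so I'll also run cstacks and compare the shared tags.

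After the presence filter, I'll run blastn all-against-all and keep one representative wherever identity reaches 98%. Leaving allelic tags separate would turn heterozygotes into pairs of apparently invariant loci. Then I'll align the reads with Bowtie 2 and call SNPs in GATK, requiring about eight reads per genotype.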